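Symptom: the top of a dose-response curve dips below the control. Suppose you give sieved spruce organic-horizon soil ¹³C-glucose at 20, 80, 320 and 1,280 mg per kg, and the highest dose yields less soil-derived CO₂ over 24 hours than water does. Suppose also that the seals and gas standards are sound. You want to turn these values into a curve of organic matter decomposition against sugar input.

Likely status: the dip is real. Native respiration in this soil drops some 10–30% at that dose. Over the same day, however, gross nitrogen mineralisation reaches about three to ten times the control rate, which no CO₂ reading reveals. A curve labelled "decomposition" might therefore bend the wrong way.

Test: repeat the water, 80 and 1,280 treatments in triplicate, with one set for gas and three for extraction. Match moisture throughout, and give all jars ¹⁵NH₄Cl at 3.2 mg N per kg. Extract in 1 M KCl at 0, 4 and 24 hours, diffuse the ammonium onto acid traps, and determine its amount, M, and ¹⁵N atom% excess, E. For an interval t, the gross rate is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). Discard intervals in which ammonium becomes unmeasurable.

Action: where the responses oppose, try plotting carbon and nitrogen in separate panels, each with its control subtracted. Keep the low point, relabel the existing axis "native carbon respired", and do not describe the dip as suppressed decomposition.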